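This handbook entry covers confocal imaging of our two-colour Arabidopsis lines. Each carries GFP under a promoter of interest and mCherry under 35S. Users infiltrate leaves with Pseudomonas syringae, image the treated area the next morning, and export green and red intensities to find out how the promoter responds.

Validate the red signal before dividing by it. Within a day, infection may lower 35S output, raise it or leave it alone. Labs disagree for unknown reasons, so test your own lines.

1. **Harvest the imaged area at every imaging time**, including 14 to 20 hours. Healthy tissue can misrepresent it in either direction.
2. Include untreated and time-matched mock leaves from wild type and two or more independent lines, to separate infection from handling and insertion effects.
3. Measure both reporters' RNA and protein, since turnover may also shift. Use references verified as stable during infection, never another 35S product.
4. Calculate mCherry retention as infected level divided by mock level. If it halves, green/red doubles with no change in GFP. If it shifts, report GFP against your verified references.
5. If both colours fade, do not assume promoter-specific regulation, because the cause may be shared.
6. If a line also overexpresses a plant gene, divide its infected level by the infected wild-type level, detecting native and transgenic products together. Native induction can erase the transcript advantage.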